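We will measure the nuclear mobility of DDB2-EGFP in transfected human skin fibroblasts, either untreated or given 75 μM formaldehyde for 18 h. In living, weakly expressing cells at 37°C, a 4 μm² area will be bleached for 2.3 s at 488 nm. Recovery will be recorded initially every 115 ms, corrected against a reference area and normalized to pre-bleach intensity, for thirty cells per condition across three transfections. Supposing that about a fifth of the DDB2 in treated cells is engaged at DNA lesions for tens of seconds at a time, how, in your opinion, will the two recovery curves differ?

I'll start with what else formaldehyde might do, since it is a cross-linker and could conceivably tether EGFP or hinder its diffusion. To mimic the proposed binding, it would have to hold about a fifth of the fusion protein in place. But 75 μM is over four thousand times more dilute than 1% fixative, and although 18 hours is long, living cells continually clear formaldehyde through glutathione-dependent metabolism. EGFP has no appreciable affinity for chromatin, and small adducts would barely change its diffusion. Covalent trapping would also look immobile over this recording, rather than exchanging in tens of seconds. I don't expect the tag to contribute much.

Next I wonder about the light. A 2.3 s bleach is long enough for free DDB2 to move through a region about 2 μm across, so some recovery will occur before the first frame and some surrounding protein will be bleached. That would complicate an absolute diffusion coefficient, but molecules bound for tens of seconds mostly stay put during the pulse, so their signal survives. The reference area corrects for overall fluorescence loss, and 488 nm light does not appreciably generate the UV photoproducts that DDB2 recognizes.

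Transfection could swamp the lesions with excess DDB2, but choosing weakly expressing cells limits that, and the supposed bound fifth is already large enough to see.

I therefore expect both curves to rise quickly over the first few seconds, with the untreated curve approaching its plateau sooner and the treated curve running below it in a slow tail. Once the free pool has equilibrated, the gap should be roughly 10 to 20% of pre-bleach intensity, depending on bleach depth. It should close over tens of seconds, with both curves reaching nearly the same plateau. I would record for two to three minutes, at a lower frame rate later on, so that the tail isn't mistaken for an immobile fraction.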